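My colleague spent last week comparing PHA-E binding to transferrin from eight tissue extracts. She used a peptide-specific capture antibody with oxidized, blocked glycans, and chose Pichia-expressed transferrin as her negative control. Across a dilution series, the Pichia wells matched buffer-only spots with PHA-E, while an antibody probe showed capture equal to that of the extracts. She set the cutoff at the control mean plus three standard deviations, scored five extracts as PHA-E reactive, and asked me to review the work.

Her control is sound, and the calls can stand.

Yeast material causes trouble when it binds the lectin despite lacking the expected ligand. The galactose lectins ECL, GSL-1 and EEL can do this with protein showing only high-mannose glycans, and the resulting cutoff can sit above real positives. Experience differs between labs, so the way to settle it is to measure the control with the lectin in use. Here the lectin is PHA-E, and the yeast protein gave only buffer-level signal although it was properly captured. Nothing is inflating her cutoff.

The ordinary procedure therefore applies, and anyone repeating it should take these steps.

1. Print the peptide-specific antibody, then oxidize and block its glycans so that the lectin does not report on the antibody itself.
2. If the epitope tolerates it, boil samples in 0.5% SDS for ten minutes to release associated glycoproteins, and dilute them into nonionic detergent. Treat the control the same way.
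3. Apply extracts and control as a dilution series, with replicates and buffer-only spots.
4. Confirm comparable capture with the antibody probe.
5. Probe with PHA-E, and choose an input at which the reactive samples' signals are still rising, since saturation can distort the comparison.
6. Confirm that the control remains at buffer level, and calculate its mean plus three standard deviations at that input.
7. Score extracts above this value as PHA-E reactive.

She has no reason to replace the Pichia protein or repeat the slides with a digested control. Her wording is also appropriate, because she reports lectin reactivity without claiming a particular glycan structure. I recommend that she write up the five reactive extracts and show the control and buffer readings beside them. Should she add another lectin later, the yeast protein will need its own check with that lectin.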